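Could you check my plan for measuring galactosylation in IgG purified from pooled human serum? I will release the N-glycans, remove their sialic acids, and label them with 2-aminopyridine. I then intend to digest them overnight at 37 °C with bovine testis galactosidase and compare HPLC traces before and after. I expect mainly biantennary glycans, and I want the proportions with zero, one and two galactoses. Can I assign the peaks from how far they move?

Yes, you can. An unmoved peak is misleading when a glycan carries galactose that the enzyme fails to remove. That has been seen, though not quantified, in zebrafish egg free glycans assigned a Galβ1-4Gal cap. Your glycans come from human IgG, where galactose sits directly on GlcNAc, and you are removing the sialic acid that would cover it. These are ordinary substrates for your enzyme.

Split the labeled pool, and incubate one half with galactosidase and the other with buffer alone. Digest a known galactosylated biantennary glycan alongside to confirm that the reaction goes to completion. Run everything on the same gradient.

Peaks with two galactoses will move by two residues, and those with one will move by one. Both will join the corresponding agalactosyl peak, which stays in place and grows. Core fucose and bisecting GlcNAc remain, so expect a few product peaks.

You need no capped standard or extra enzyme. Once the control has digested fully, score the unmoved peaks as lacking terminal galactose and calculate your proportions from the undigested trace.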